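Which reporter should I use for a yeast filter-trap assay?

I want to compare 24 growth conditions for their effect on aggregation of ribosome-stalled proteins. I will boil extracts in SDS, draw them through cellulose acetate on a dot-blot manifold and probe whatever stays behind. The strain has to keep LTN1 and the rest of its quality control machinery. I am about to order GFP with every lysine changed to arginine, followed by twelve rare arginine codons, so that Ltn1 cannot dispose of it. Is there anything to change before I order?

Best answer: Change the construct, or you may get blank filters in every condition. Removing lysines lets stalled chains escape Ltn1 and receive Rqc2's alanine-threonine (CAT) tails, but tailed chains do not necessarily form detectable aggregates. Lysine-free GFP accumulates poorly, possibly through misfolding, and your design generally needs proteasome inhibition plus immunoprecipitation to reveal aggregates. A filter cannot make up for scarce material. You need a carrier that stays abundant without its lysines.

1. Order an HA-tagged Protein A ZZ domain with all lysines changed to arginine. Choose yeast-preferred codons to avoid extra stalls, and keep lysines out of the tag and junctions.
2. Append a hammerhead ribozyme and in-frame GFP, with no stop in between. Ribosomes stall where the message cuts itself, and there is no poly(A) tail to encode lysines.
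3. Get four variants, with or without lysines and with or without a stop before the ribozyme.
4. Run a western of the two stop variants first. Their bands should be similarly strong. A much fainter lysine-free band means the carrier is suspect.
5. Spin extracts at about 1,000 g for five minutes, since 16,000 g pellets aggregates. Boil in SDS and transfer the entire gel, stack included.
6. In untreated cells, look for little sharp monomer, a tailed smear just above its position and a much slower aggregate smear. Score the smears separately. The stalled chain with lysines should be mostly gone, and a discrete full-length fusion comes from uncleaved mRNA.
7. Check that deleting RQC2 abolishes both smears. If you get only tails, inhibition plus immunoprecipitation is a fallback, although it disturbs proteostasis.

The support for this design is qualitative and comes from westerns, so confirm that your dots track the slow smear before screening. Carrier and stall trigger have not been tested separately, so keep ZZ and the ribozyme together.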